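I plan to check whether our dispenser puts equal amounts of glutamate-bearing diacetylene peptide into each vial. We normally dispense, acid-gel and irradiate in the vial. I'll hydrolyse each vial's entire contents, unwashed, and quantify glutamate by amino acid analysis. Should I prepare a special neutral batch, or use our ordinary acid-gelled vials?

Reply: Your routine drives assembly hard, and overdriving one step can lower the yield of the next. Suppressing this peptide's charge reduces polymerization compared with the liquid at pH 7, probably through less suitable packing. That may well be happening in your vials.

To mislead you, however, it would have to change the quantity you measure. Polymerization joins the tails, while hydrolysis releases glutamate from the peptide whether its tail has reacted or not. Since nothing is washed away, every vial retains what was dispensed.

Use the ordinary acid-gelled vials. Hydrolyse them whole, run your normal amino acid standards, and compare total glutamate from vial to vial.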